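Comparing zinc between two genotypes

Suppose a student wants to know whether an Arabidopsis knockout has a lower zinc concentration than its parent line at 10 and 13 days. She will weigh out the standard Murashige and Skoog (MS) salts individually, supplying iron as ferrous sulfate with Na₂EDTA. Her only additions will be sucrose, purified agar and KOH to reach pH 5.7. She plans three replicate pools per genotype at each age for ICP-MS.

A comparison of this kind needs extra care when the plates come from a premix that contains citrate or has an undisclosed formulation. Citrate lowers iron in 10-day Arabidopsis seedlings and can reveal a mutant zinc deficit that is otherwise unclear at that age. This student, however, chooses every ingredient herself, and none supplies citrate. The ordinary side-by-side comparison is appropriate.

She should pour all plates from one batch and grow the genotypes together. Each replicate needs about 200 seedlings on day 10 or 100 on day 13. The pools are rinsed four times in distilled water, dried at 75°C for three days, weighed and digested for ICP-MS.

Dividing the zinc in each pool by its dry mass gives the concentration. This should be kept apart from total zinc per plate, since smaller plants can hold less zinc at an unchanged concentration. She then compares genotypes within each age, treating pools as replicates, and reports the knockout-to-parent ratios with confidence intervals as the result on standard MS.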